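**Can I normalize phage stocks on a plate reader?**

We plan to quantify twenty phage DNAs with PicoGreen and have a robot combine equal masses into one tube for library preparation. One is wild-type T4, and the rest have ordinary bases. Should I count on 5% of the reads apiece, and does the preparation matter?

**Best answer:** Don't count on it for T4. When pooled by Qubit, its heavily modified DNA gets some two to three and a half times its allotted reads with single-stranded ligation, and hardly any after multiple displacement amplification. Whether PicoGreen gives the same factor is unsettled, so check your stock.

After RNase treatment and cleanup, find the NanoDrop-to-PicoGreen ratios of T4 and lambda. If T4's is much larger, divide it by lambda's to get k. Your rough first forecast for T4 is k/(k + 19). Go with ligation and leave room for extra T4 reads.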